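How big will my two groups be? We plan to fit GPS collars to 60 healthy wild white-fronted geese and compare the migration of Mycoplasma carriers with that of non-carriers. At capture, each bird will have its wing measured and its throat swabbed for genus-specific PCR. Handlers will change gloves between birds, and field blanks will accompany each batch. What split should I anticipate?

Best answer: Cross-contamination at the catch is the familiar fear, and your glove changes and blanks address it.

The weak point is that you will label whole individuals by testing one location. If a microbe mainly lives elsewhere in the body, colonised individuals end up among the controls, and real differences between groups are diluted.

With throat swabs, expect perhaps two or three positives and a huge "non-carrier" group in which most birds could be carriers. You would have almost no power, and might report that carriage is rare and unrelated to migration. Unlike the familiar chicken species, goose mycoplasmas are chiefly found at the other end of the bird.

Classify your geese by cloacal swab. Carriage there is ordinary in wild birds that look perfectly well. Insert a sterile synthetic swab gently for 1–2 cm, twirl it against the wall, and freeze it in transport medium that day at −20 °C or colder. Add an internal control to the PCR so that faecal inhibition doesn't create false non-carriers. The split may then be nearer three positives to one negative. That ratio rests on limited evidence, largely from dead birds, so allow for variation, but plan for the cloaca-negative group to be the smaller one.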